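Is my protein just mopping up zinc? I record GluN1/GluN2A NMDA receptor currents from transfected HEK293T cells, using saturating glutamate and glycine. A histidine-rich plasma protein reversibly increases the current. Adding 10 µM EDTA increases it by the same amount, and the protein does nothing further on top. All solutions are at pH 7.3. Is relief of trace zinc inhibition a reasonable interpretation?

Yes, it is. That reasoning gets into trouble with the proton channel Hv1, where external chelator can shift gating so far that even a protein that binds the channel adds nothing. You are recording GluN2A receptors, however. Nanomolar contaminating zinc inhibits them, and a little EDTA is an established way to relieve that inhibition.

Go ahead with zinc removal as your working explanation. Confirm it in the ordinary way, by holding free zinc at an inhibitory level with a tricine buffer and checking that the enhancement disappears.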